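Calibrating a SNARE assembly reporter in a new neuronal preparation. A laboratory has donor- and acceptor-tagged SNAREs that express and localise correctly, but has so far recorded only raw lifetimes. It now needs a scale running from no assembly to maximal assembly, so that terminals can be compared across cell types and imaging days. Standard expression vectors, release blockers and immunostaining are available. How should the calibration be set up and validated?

Anchor the scale to two biological endpoints measured in the same preparation: the reporter with assembly prevented, and the reporter with disassembly blocked. Separate optical standards then keep imaging days comparable.

- Measure the donor-tagged SNARE alone in each cell type to obtain the unquenched lifetime.
- Set zero with a correctly localised, assembly-defective partner at matched acceptor density, which includes bystander FRET. Do not use terminals silenced by a light chain. With N-terminal tags, cleaving the untagged SNARE leaves substantial FRET in boutons, probably because the other two still pair at active zones, so this zero would subtract real binding. Tetrodotoxin is unsuitable because complexes assemble at rest.
- Set the maximum by blocking NSF, using brief inducible expression of dominant-negative NSF E329Q and stimulating until the signal plateaus. Acute N-ethylmaleimide, around 1 mM, is quicker but nonspecific. This ceiling includes post-fusion cis complexes.
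- Run a donor-acceptor tandem and a reference dye each session. The tandem tracks performance, but its geometry differs from the complex, so it cannot define full assembly.

Record the instrument response and keep temperature and acquisition settings constant. Fit pooled decays globally, fixing the free donor lifetime and sharing the quenched lifetime, then extract the quenched amplitude fraction, f, for each terminal. Aim for several thousand photons per terminal. If the donor is multiexponential or photons are scarce, use phasor analysis.

Report the assembly index as (f − fmin)/(fmax − fmin), with endpoints determined for each cell type. This is a relative scale, since endogenous SNAREs and immature acceptors hide some complexes.

For validation, check that graded light-chain expression lowers the index, that NSF inhibition raises it progressively, and that acceptor bleaching restores the donor lifetime. After a day or two of cleaving the untagged SNARE, expect shafts near zero and boutons to plateau at roughly the untreated bouton-minus-shaft difference in f, or somewhat above. Measure this plateau in the new preparation and confirm cleavage by immunostaining. Confirm that tagged terminals release normally using FM dye or electrophysiology. Immunostain afterwards for a synaptic marker and total SNARE levels, and compare terminals at matched, near-endogenous acceptor expression, since f rises with acceptor level.

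Repeat in at least three independent cultures, treating the culture as the replicate. Drift in the endpoints should be small compared with the differences to be measured.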